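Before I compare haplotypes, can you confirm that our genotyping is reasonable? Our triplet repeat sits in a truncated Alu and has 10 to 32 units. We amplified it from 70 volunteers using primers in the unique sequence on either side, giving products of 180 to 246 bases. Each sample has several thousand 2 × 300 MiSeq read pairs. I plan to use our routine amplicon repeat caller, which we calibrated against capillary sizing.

Yes, use your routine caller. Repeats within Alus cause trouble in short-read shotgun genomes, where reads start at random and very few cross a longer allele with enough flank to be placed. That is when everyone needs long-read amplicons. Your reads begin at unique primers and are longer than your largest product, so essentially every full-length read crosses the entire repeat. Both alleles therefore have ample spanning coverage. Apply your normal stutter and allele-balance filters, keep the repeat boundaries the same across samples, and go on to the haplotype comparison.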